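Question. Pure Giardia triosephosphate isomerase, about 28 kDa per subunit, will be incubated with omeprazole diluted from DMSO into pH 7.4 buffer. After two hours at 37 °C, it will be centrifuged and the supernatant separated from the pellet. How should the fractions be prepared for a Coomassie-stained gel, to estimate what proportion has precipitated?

Model answer. Overlapping bands from other proteins are no concern, since the enzyme is pure.

Ordinary gel preparation includes reduction, and here it meets a compound that has skipped its usual activation. Such a compound may bond differently and stay attached. Indeed, unacidified omeprazole modifies this enzyme's cysteines, probably through benzimidazole carbon 2, and dithiothreitol (DTT) restores neither thiols nor activity.

That misleads only when the answer depends on removing the drug. Here the protein has been divided between the fractions before any reductant arrives, and remaining adducts add at most a few hundred daltons each. Modified subunits will still run and be counted.

Bring both fractions to equal volumes in ordinary SDS sample buffer with DTT, heat at 95 °C for five minutes, load equally, and divide the pellet signal by the sum of both.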